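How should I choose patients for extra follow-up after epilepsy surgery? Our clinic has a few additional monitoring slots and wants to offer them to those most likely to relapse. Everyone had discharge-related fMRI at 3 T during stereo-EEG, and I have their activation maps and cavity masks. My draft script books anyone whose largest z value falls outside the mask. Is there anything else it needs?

It needs to ask whether any significant cluster was resected. Otherwise you will spend slots on many people who would do well. Stereo-EEG contacts reduce nearby signal, so a removed cluster that looks minor may have been the focus.

Start with positive clusters at z > 3.1 and cluster P < 0.01. Use a map only if 0.0813·z1 + 0.6135·(z1 − z2) > 1, with z1 and z2 being the first- and second-ranked cluster peaks. Roughly half will drop out.

Raise the imaging flag when a retained map has no significant cluster resected. Return "indeterminate" when only a weaker cluster was taken, or when the main cluster was clipped and its spared peak is within 2 cm. Prioritise those patients on clinical grounds. Nobody should lose routine care, because relapse is common even after the peak is removed.

Run this on every confident map per patient, and at several thresholds. The supporting evidence is slight and experience elsewhere is mixed, so test the flag on past patients before booking anyone.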